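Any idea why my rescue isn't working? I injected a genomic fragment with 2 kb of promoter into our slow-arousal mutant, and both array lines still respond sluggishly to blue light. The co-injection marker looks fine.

My best bet is that the fragment lacks regulatory sequence, since neuronal genes often rely on elements further upstream or downstream than a short construct covers. The marker only tells you that the array is present. Try a fosmid with the gene near its centre, or overlapping PCR products with 5 kb or more upstream and about 1 kb downstream.

Dose is the next suspect, because overexpression can also make worms sluggish, and two lines is a small sample. Cross an existing array into wild type. If those animals slow down, reinject at 1 to 5 ng/µl with carrier DNA to 100 ng/µl, or use a single-copy insertion.

Before injecting, sequence the construct and check that it covers every isoform. Also compare marker-positive animals with their marker-negative siblings, blind, using 30 or so of each. Arrays are mosaic, so a few fully rescued worms can disappear in the mean.

If three or more fosmid lines also fail, suspect a background mutation or a dominant allele. Test heterozygotes, outcross, and check a second allele or correct the lesion by CRISPR. A normal response to harsh touch would point towards a light-sensing defect, making lite-1 worth sequencing.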